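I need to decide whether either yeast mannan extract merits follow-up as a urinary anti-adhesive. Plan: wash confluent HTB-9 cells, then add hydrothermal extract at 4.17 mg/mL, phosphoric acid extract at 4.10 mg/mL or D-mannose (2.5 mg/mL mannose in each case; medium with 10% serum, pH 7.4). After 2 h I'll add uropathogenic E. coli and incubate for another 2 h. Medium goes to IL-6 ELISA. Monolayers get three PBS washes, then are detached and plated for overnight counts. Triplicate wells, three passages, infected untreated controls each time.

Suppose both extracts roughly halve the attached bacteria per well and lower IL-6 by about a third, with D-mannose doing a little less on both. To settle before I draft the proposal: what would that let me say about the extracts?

I'll follow the bacteria first. They enter medium that still contains the treatment, so their FimH adhesins can bind soluble mannose or mannan before reaching a cell. Unbound bacteria leave with the medium and washes, while attached and internalised ones reach the plate. Mannan could also clump them, making several count as one colony. However, most extract and suspended clumps are washed away, and D-mannose works nearly as well without cross-linking, so undercounting is unlikely to explain the halving.

Could bacteria instead leave on damaged bladder cells? That would lower both counts and IL-6, but it would require losing or disabling roughly a third to a half of the monolayer within four hours. About 14 mM mannose, or 4 mg/mL of mostly yeast polysaccharide, is a mild exposure in serum at pH 7.4. I think damage on that scale is unlikely, and it should be apparent on inspecting the washed wells.

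IL-6 passes from the cells into medium collected before washing, so little secreted protein is left behind. The extracts might bind it or disturb the ELISA, but both would have to hide a third of it amid abundant serum protein. The similar fall with plain mannose makes reduced bacterial stimulation the simpler explanation.

I could therefore say that both extracts reduce E. coli association with cultured bladder cells by about half, with a lower accompanying IL-6 response, and perform comparably to D-mannose at matched mannose content. Both merit follow-up. I couldn't claim superiority to mannose, a separate anti-inflammatory action or lasting protection of the cells, since the extracts remained during infection. I'd propose dose-response experiments in urine, with routine viability measurements, and address delivery, because intact mannan taken orally is unlikely to reach the bladder.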